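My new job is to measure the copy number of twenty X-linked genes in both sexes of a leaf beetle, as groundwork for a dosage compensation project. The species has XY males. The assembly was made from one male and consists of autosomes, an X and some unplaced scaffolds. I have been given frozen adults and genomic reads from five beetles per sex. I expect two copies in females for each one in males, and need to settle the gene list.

Above all, I must compare female and male DNA depth at each gene before believing its address. A male supplied this assembly, so his Y could be in it under another name. In tree shrew TS_3.0, which lists no Y, more than a megabase labelled X is male-only, likely through misassembly of Y sequence. How common such misplacement is hasn't been established, but assigning linkage by depth works in insects as well as mammals, so I can check my beetle.

First I'll align each animal's reads and calculate depth in windows across the genes and their surroundings. Positions without reads stay in as zeros. A filter requiring coverage in both sexes would delete exactly what I'm looking for, and a whole-X average could sit near two with a male-only block inside it.

Next I'll divide each window's depth by that beetle's autosomal depth, average within each sex, and divide the female value by the male value. Near two fits X-specific sequence. Near one fits autosomal or pseudoautosomal sequence. Below about 0.3 means candidate Y, a scaffold cutoff that I'll take as my starting point for windows. I won't insist on zero, since stray X or repeat reads can give real Y sequence some female depth.

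A higher value won't prove that a window isn't Y. If these sex chromosomes are young and little diverged, the sexes could have almost equal depth.

Then I'll confirm candidates by PCR on DNA from the frozen adults, looking for a product in males alone. I'll choose primers with any similar X copy in mind, because it could amplify too.

Finally, misplaced blocks and their genes come out of both the X and autosomal sets. Left in, they would give no female signal in a specific assay, and any that are expressed would later look like male-biased X genes. I'll add "absent from females" to the scoring sheet and draw my twenty genes from windows near two.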